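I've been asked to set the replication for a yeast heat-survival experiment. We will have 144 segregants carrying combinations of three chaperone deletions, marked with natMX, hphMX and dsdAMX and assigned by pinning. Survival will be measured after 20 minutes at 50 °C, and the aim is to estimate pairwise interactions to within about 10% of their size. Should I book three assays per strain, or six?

Before calculating, I notice that replication covers only the response. Each strain's category is decided once, from a surrogate, and carried into every repeat. Errors of that kind don't average away. More measurements just tighten the interval around a biased answer.

My surrogate for one deletion is growth on D-serine. If a tenth of those calls were wrong, randomly and symmetrically, interactions involving it would come out about a fifth too small. That is twice our tolerance, whether I run three assays or six. If the errors favored sickly strains, I might even find an interaction that isn't there.

I can't assume our rate is that high, since the evidence is scanty and the cause hasn't been found. But dsdAMX plate calls can be much worse than antibiotic calls, and the checks I'd normally lean on, parents and segregation ratios, can miss it. I need DNA evidence at that locus.

So the first booking is colony PCR on all 144 assay stocks, which fits in two 96-well plates with parents and no-template controls. I'll use three primers to get a distinct band for each allele, and spot-check the antibiotic loci in about 30 strains. I'll retest conflicts from single colonies and keep plate, PCR and final calls in separate columns. Then I'll run three assays and use the variance within confirmed classes to decide on more.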